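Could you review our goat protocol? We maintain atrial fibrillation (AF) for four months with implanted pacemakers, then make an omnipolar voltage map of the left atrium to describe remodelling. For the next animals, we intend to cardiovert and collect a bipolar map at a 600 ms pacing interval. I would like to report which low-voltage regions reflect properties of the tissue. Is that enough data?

You also need a reference near the fibrillation rate. Remodelled muscle can generate normal voltage with long recovery times yet conduct slowly and give small signals when hurried. Your design would count those regions as artefacts.

Collect the slow map first, then repeat it at 250 ms without changing catheter, settings, density or stimulation site. Use only beats captured 1:1, and suspend pacing if arterial pressure sags. Analyse animals that cannot sustain this rate separately.

Pair locations within 3 mm along the wall and apply one threshold, initially 0.5 mV. An AF region that stays low during slow pacing is fixed. One that recovers but drops again during fast pacing is functional. One that is normal in both is unconfirmed. The first two classes count as reproduced.

These intervals and the threshold come from human persistent AF and may not suit goats, whose AF can be considerably faster. Record each animal's AF cycle length, and check whether fast pacing actually brings voltages closer to the AF values. Any claim about fibrosis will need histology.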